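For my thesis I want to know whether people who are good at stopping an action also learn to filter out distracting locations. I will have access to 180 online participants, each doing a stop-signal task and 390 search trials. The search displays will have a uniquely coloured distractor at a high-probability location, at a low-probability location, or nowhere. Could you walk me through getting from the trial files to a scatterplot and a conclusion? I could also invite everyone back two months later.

The most useful work comes before the scatterplot, because this task measures group learning well and individual learning badly. Plotted straight away, a flat cloud might tell you nothing and a slope might come from three or four people. Don't count on the return visit either. Without outliers, two-month retest reliability is near zero, at least when the high-probability location is usually changed.

First, build your scores. Low-probability minus high-probability response time gives suppression, S. Low-probability minus no-distractor response time gives capture, C. Stop-signal reaction time is Y.

Second, see how well each agrees with itself. Randomly halve each condition's trials, score both halves, correlate them across participants and apply 2r/(1+r). Take the average of 5,000 repetitions.

Third, score odd and even trials separately and pass each pair of columns to a minimum covariance determinant routine. Repeat the reliability calculation without the participants it flags. Suppression typically loses around two thirds of its reliability here. Put both versions in the thesis, since being extreme does not make a score wrong.

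Fourth, multiply the reliabilities of S and Y and take the square root. That is the upper limit on your expected correlation, and your sample needs roughly .21 for good power. If the limit is too low, work on the measure before going further. Switching to error rates won't rescue it. Lengthening the task is the first thing to attempt, though it has not been shown to work here.

Fifth, given adequate reliability, address the possibility that stopping relates to plain distractibility. Recalculate S and C with half the low-probability trials each and none in common, since reusing them builds shared noise into both. Then calculate the partial correlation, (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)]. Noise in C leaves some capture uncontrolled, so avoid attributing whatever survives to learning alone.

Last, draw the scatterplot with the flagged participants marked. Halving can disguise real overlap between S and C, so however weakly they correlate, print both the raw and partial coefficients beneath it.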